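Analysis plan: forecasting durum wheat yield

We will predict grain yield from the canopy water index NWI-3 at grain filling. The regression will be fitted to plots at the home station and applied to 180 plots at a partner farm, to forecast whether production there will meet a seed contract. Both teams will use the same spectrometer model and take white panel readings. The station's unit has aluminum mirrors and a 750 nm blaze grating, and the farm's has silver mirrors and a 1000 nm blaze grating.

The natural first move is to enter the farm's readings straight into the station's equation. However, these configurations give correlated but offset wheat NWI-3 in the Ocean Optics Jaz, and white referencing cannot be relied on to remove this. Any offset, multiplied by the regression slope, would bias every forecast. The effect has been reported only in passing, without size or direction, so we will measure our own.

Before forecasting, both teams will read the same wet and dry plots simultaneously, each keeping its usual panel, height, field of view and processing. We will calculate (R970 − R880)/(R970 + R880), subtract station values from farm values, and multiply by the slope to judge the differences in yield units.

If they are negligible for the contract decision, we will use the readings unchanged. If they are systematic and matter, we will first try subtracting their mean, or a fitted line if they vary with the index. We will verify this on other plots, preferably another day, and include the remaining error in the forecast. If differences are large and erratic, or pairing proves impossible, we will not apply the station's equation to the farm.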